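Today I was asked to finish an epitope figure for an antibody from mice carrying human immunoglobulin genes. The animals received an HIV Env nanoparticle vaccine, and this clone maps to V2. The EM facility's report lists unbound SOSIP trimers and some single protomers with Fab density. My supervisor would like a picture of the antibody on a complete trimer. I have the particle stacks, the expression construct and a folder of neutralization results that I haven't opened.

My first thought is that the Fab pulls Env apart, but the surviving trimers might just be too tightly shut for it. An occluded-open trimer would expose more of V2 by turning its protomers outward while staying in one piece. Collecting more images of closed particles would not give me that view.

So the folder comes first. Does neutralization get better without N156? If so, I have a reason to remove that apex-stabilizing glycan from our construct. If it gets worse, I may have a conventional apex antibody, and I shouldn't expect a rescue.

Assuming it improves, I'll order N156Q and leave N160 and the stabilizing mutations untouched. That could be enough to give distinct classes of decorated trimers.

I mustn't load our PGT145 column out of habit. Some changes at N156 largely remove that binding and leave more misshapen particles. I'll test a little protein first, consider 2G12 if only that antibody binds well, and run size exclusion. Fab gets added only after a grid shows intact trimers.

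The precedent is slim and comes from macaques, so I'll run the parent alongside and keep another strain in reserve.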